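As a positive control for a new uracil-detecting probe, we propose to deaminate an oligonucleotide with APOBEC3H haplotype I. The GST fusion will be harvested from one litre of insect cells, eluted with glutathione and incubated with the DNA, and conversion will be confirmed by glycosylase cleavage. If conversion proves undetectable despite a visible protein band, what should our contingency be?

Reviewer's note. Your first test of function comes only when purification is finished. A failure there could have arisen at any earlier step, and the usual response, making more, sends new material through whatever spoiled the old.

With this fusion, suspect elution, which reportedly can abolish detectable activity. The reason is unknown, so neither haste nor RNase is a dependable rescue. You might spend weeks scaling up, or reject a usable enzyme.

State that an inactive eluate won't be read as an inactive enzyme, and that you will run the reaction on beads, preferably from the outset. Capture a new batch, because resin kept at 4°C also loses activity. Wash it, immediately combine 18 µL of 50% slurry with 2 µL of 1 µM oligonucleotide, and keep it suspended for two hours at 37°C. Then pellet the beads and confirm conversion in the supernatant before using it with your probe.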